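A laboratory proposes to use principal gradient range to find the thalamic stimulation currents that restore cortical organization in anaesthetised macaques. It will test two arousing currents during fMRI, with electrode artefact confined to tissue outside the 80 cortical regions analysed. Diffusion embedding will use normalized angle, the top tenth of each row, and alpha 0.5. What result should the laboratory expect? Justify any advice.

Model answer: Electrode artefact is an obvious concern, but it lies outside the measured regions. More important is that the readout is computed from pruned, rescaled data. Such processing can erase differences carried by weaker values and mute those that survive.

Here each region keeps eight connections, and the kernel compresses their similarities. Probably for that reason, real re-expansion can go undetected, even at the stronger current. The laboratory should expect a possibly patchy response, and could wrongly reject an effective current.

Limited macaque evidence shows that cosine similarity or denser matrices can reveal state effects that these defaults miss, whereas alpha has little influence. The laboratory should prespecify cosine at 10% density, raising density for all scans if any graph is disconnected. It should also run normalized angle at 10%, 50% and 90%, and include a control stimulation site. Currents should be compared only within identical settings, with standardized effect sizes reported for every variant.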